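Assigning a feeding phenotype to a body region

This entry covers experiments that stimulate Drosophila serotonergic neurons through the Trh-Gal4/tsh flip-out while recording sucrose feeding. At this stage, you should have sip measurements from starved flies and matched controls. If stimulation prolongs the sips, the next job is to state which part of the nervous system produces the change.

Most people first confirm nerve cord expression and stop, missing possible brain labeling.

1. Inspect several brains with effector and serotonin staining, because lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons can remain labeled.
2. Report a combined cord, SEL and PLP effect until these groups are separated. Location suggests, without proving, that the SEL cells respond to sugar, so they might prolong sips.
3. Eliminate brain expression, confirm its loss, and retest. Only a persisting effect justifies naming the cord alone.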